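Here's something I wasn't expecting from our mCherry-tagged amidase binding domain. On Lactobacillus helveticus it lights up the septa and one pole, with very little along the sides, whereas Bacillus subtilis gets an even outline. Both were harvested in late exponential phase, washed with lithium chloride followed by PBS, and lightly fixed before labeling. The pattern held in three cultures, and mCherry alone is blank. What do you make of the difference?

Most likely the pattern reflects where your domain can reach its ligand. Septal wall is newly made and often less obstructed, and the single bright pole is probably the one left by the last division. L. helveticus also carries a protein S-layer, which laboratory B. subtilis lacks. Your replicates and blank control support real binding, but I wouldn't yet call this the native distribution.

The step to examine is the lithium chloride wash, because it is the standard way to extract that S-layer and so affects your two species differently. A brief or dilute wash could leave the sidewalls covered. Extraction can also remove other wall proteins and uncover septal sites that are normally occupied.

I would split one culture between PBS alone, your usual wash, and 5 M lithium chloride for 30 minutes. Wash well, label each both unfixed and fixed, and image at the same exposure. Run the desalted extracts on a gel too, looking for a strong S-layer band near 45 kDa. Keep stripped cells cold and work promptly, since they can lyse or rebuild the layer. If thorough extraction fills in the sides, S-layer masking is the likely answer. If untreated or unfixed cells label evenly, your preparation created the pattern.

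Should the sides stay dark after stripping, teichoic acids or other wall polysaccharides may be blocking access. Try 10% trichloroacetic acid at about 95 °C for ten minutes, then wash back to neutral pH and label. Even staining would point to masking by these polymers. A pattern that survives this suggests the ligand itself is concentrated at division sites, perhaps because peptidoglycan is modified as it matures. The two species also differ in their peptidoglycan cross-links, so a ligand could be widespread in one and localized in the other.

To check the pole assignment, look at pairs that are just separating. The bright ends should face each other if the domain is marking new poles.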